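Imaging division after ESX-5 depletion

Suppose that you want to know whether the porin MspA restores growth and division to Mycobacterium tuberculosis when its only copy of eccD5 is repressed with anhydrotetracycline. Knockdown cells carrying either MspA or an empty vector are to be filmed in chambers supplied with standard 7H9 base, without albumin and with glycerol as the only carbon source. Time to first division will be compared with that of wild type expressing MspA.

A quick reading would count any late division in the porin-bearing knockdown as incomplete rescue. Yet cultures of this strain lag in this medium even without repression. The ordinary zinc content of 7H9 inhibits it, as does the copper on its own, while the iron does not. Wild type with MspA grows normally and so gives no warning. Removing just copper, the better-known hazard with this porin, probably will not cure the delay, since zinc remains.

Prepare the base yourself, leaving out zinc sulfate, copper sulfate, ferric ammonium citrate and sodium citrate. Add 0.5% glycerol and 0.01% tyloxapol, with no albumin-dextrose supplement. In this medium, cultures of the porin strain grow about as well as wild type with or without 100 ng/mL anhydrotetracycline, while repression still inhibits the empty-vector knockdown.

Wild type itself grows more slowly and less densely here, so division times from standard medium are the wrong benchmark. Supply every chamber with the self-made medium, film each strain with and without repression, and score rescue against wild type filmed alongside.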